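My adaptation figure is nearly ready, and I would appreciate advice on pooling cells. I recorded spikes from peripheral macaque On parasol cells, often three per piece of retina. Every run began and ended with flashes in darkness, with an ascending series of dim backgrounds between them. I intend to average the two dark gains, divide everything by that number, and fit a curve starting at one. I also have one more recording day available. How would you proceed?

Averaging those blocks could pull your whole curve down. Weak responses are nonlinearly suppressed in darkness, apparently less so after even dim exposure, so the closing block can overstate the original gain. Agreement between the two blocks cannot establish stability either, because rundown could cancel that increase.

Normalize only to opening blocks from each piece's first cell, and give the flash strength. Flag subsequent cells as previously exposed, since the effect's size and duration remain uncertain. Keep values slightly above one at the dimmest levels. Fit G = Gmax/(1 + I/I0) with Gmax unconstrained, where I is background intensity and I0 is the intensity that halves gain.

On your remaining day, use a new piece for each cell and begin with several dark flash strengths. Then deliver a fixed weak flash on about 0.05 R*/rod/s, where responses are linear, repeating this after every background. Remove periods in which that gain remains displaced beyond trial variability, and report gain relative to it. Compare the older curves with these, noting that their stability is unverified.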